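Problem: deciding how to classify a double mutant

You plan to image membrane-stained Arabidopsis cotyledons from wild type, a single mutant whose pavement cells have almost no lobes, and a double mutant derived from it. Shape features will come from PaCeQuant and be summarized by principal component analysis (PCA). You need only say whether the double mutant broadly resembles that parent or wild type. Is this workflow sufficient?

Assessment: Yes. Trouble arises when overlap with wild type is taken to prove that lobing is unchanged. PaCeQuant often reports smaller, less lobed cells than hand outlining along a diagonal, and a mutant with extra lobing by hand measurement can share the wild-type cluster. A claim of normal lobing therefore calls for independently chosen, hand-traced cells.

Your parent has almost no lobes, however, and your question concerns broad resemblance. A loss that pronounced shows clearly in automated measurements of cotyledons, even when the cells are enlarged as well. Retracing the images would add little to this classification.

Action: Process all three genotypes with identical settings and run the PCA on them together. Alongside it, test circularity (4π × area / perimeter²) and solidity (area / convex hull area) from the software's output, with plants as replicates. Both generally rise as lobes are lost. Go ahead with the automated workflow, and report which of the two reference genotypes the double mutant more closely resembles.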